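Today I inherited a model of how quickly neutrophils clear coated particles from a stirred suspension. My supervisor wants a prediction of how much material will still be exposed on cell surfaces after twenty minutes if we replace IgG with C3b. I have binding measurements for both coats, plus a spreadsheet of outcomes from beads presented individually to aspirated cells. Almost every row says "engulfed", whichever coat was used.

The usual move is to take the spreadsheet's success rate as the probability that a bound particle gets internalized. But pipette presentation can flatter C3b, so my model would predict nearly bare surfaces where many beads would actually remain. No general correction factor exists, and I need a new input measured in suspension.

I will shake cells with density-matched beads carrying an Atto647 oligonucleotide, about ten per cell, for twenty minutes at 37°C without serum, keeping below the uptake plateau. After chilling, half gets buffer and half gets the complementary BlackBerry Quencher strand at 1 µM. Both sit on ice for ten minutes before fixation and cytometry.

With Q and U as the quenched and unquenched means of all neutrophils after background subtraction, and r as the corresponding free-bead ratio, the share inside is f = (Q/U − r)/(1 − r), assuming unchanged brightness inside cells. My exposed load is then total cell-associated material multiplied by (1 − f), calculated per coat and donor. The pipette work can inform only how engulfment proceeds once started.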